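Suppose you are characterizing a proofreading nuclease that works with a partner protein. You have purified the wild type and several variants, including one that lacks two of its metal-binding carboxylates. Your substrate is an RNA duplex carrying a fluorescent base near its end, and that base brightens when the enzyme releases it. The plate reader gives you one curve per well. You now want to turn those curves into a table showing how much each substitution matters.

Measure the active-site mutant as you would any unknown, and let substrate without enzyme define zero. If you subtract the mutant as background, you erase whatever activity it has and shift every other result.

SARS-CoV-2 nsp14 D90A/E92A shows why. With its partner nsp10, it may give a lag and then a slow rise in 2-aminopurine fluorescence, and a related coronavirus mutant can retain activity too. Yet it can also appear dead by FRET or on gels, even with ample enzyme. The positive evidence is thin and the disagreement between labs is unexplained, so check your own preparation.

Begin with a pilot at 30°C containing about 10 µM duplex, 0.01–0.1 µM nuclease, a tenfold excess of partner, and 2 mM magnesium. Excite 2-aminopurine at 310 nm and read at 380 nm. Using equimolar standards of intact RNA and free reporter, calculate conversion as (F − F_RNA)/(F_free − F_RNA).

Now comes the step that matters most. Purify the subunits separately, and run the partner alone, each variant alone, and each mixture at matched concentrations. A rise that appears only on mixing supports intrinsic catalysis. A comparable rise from one component suggests contaminating RNase. This test cannot exclude wild-type carryover, and it works only for enzymes that need a partner.

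Keep reading long after wild type levels off. A terminal reporter needs one excision, but a penultimate reporter needs two, so a slow enzyme may still be in its lag when a short run ends. Compare lags and the subsequent linear slopes per unit enzyme, because late endpoints let weak mutants catch up. Rank the variants from those measurements, remembering that a substitution outside the catalytic motifs can be the most disabling.

Finally, test the same preparation by FRET or on a gel, and report activity as detected or not detected, with your conditions and detection limit.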